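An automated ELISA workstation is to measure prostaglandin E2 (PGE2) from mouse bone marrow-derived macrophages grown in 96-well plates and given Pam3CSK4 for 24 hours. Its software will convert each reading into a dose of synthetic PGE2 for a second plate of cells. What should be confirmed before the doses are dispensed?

Confirm the absolute concentration. On such supernatants, a PGE2 ELISA can read notably above LC-MS/MS, and automated pipetting does not address that. Not every lab sees the gap, so test your setup. Divide three or four supernatants between the workstation and isotope-dilution LC-MS/MS. Include stimulated, indomethacin-treated supernatant with and without a verified PGE2 spike, since neither method's superior accuracy is established. Recalibrate and repeat if either misreads the spike. Dispense from ELISA values only if it recovers the spike and the samples agree. Otherwise, reserve it for large changes and dose from spike-checked LC-MS/MS.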